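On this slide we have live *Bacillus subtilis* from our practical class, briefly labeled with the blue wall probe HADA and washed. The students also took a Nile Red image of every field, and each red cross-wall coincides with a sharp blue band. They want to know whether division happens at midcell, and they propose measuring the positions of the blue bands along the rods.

A wall probe shows only the places where it gets incorporated. Give live *Deinococcus radiodurans* half an hour of BADA, and the outside lights up while the growing septa stay essentially dark. There you need a membrane dye to find septa, and a chase to see which regions expand.

But look at our rods. Every cross-wall seen in red also carries blue, so this probe is labeling these septa. Go ahead as proposed. Divide the distance from pole to band by cell length, and see whether the values cluster around one half.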